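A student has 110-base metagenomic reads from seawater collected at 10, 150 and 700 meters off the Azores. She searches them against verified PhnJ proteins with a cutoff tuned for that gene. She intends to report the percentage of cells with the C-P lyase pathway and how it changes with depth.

What could a quick report get wrong? It could overstate prevalence roughly tenfold and reverse the depth trend, probably because fragments of other proteins match PhnJ.

What should she calculate? For phnI, phnJ and phnM separately, she needs (hits ÷ length ÷ copies per carrier) divided by the mean (hits ÷ length) of universal single-copy genes.

When can she trust the result? All three genes must agree in abundance, taxonomy and trend. Failing that, she should recount shared lineages and report every estimate, provisionally favoring the lower, taxonomically plausible ones.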